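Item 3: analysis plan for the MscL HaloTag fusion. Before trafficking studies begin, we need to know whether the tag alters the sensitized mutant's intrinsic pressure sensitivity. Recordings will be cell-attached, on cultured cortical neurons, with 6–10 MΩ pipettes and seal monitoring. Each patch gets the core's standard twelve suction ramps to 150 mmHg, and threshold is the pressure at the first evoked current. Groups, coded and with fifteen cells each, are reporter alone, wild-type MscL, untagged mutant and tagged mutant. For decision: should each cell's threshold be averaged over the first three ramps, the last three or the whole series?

MscL responds to tension in the bilayer, while the recorded quantity is pressure in the pipette. In a cell-attached neuronal patch, the cortical cytoskeleton initially bears part of the load and restricts how the membrane deforms. Pipettes of 6–10 MΩ also make small patches, which need more pressure to reach a given tension. Early thresholds may therefore crowd towards the 150 mmHg limit and largely reflect when the cortex yields. Tagged and untagged channels could look alike under those conditions even if their intrinsic sensitivities differ.

Repeated suction tends to loosen the membrane from the cytoskeleton. That would favour the first three ramps if the aim were to describe an undisturbed neuron, but for intrinsic sensitivity the loosening is useful, since MscL needs no tether to open. The last three ramps should come closest to testing the channel in a freely loaded bilayer. Averaging all twelve would give more readings per cell, but would mix mechanical states in proportions that vary between patches.

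Late ramps carry their own risks. Seal deterioration could mimic an opening, but seal monitoring already addresses that, and the reporter group shows whether endogenous currents could be mistaken for MscL. Coding limits bias in calling the first event. Patch creep can lower the pressure threshold by enlarging the membrane dome, although the same pipette range and ramp history across groups should make this mainly a source of scatter. What remains uncertain is whether nine preceding ramps loosen these patches enough, and the planned wild-type group can answer that without further recordings.

Record the decision as the mean of the last three ramps, giving one value per cell, with the tagged versus untagged difference reported with its confidence interval. Make interpretation conditional on the untagged mutant opening at clearly lower pressure than wild type in those same ramps. If it does, the tag comparison is informative. If it does not, treat a null tag effect as inconclusive and repeat the comparison in excised patches.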